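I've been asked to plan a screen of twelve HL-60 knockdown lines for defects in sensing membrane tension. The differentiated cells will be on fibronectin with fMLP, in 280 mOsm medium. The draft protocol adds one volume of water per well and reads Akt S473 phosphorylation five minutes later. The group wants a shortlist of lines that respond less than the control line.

I can't call a line unresponsive unless its tension rose. In cells like ours, 140 mOsm can preserve polarity without detectably raising tether force, while 70 raises force and abolishes polarity. Since labs' findings conflict, I'll pull tethers before, just after and five minutes after both doses and an isotonic addition, holding fMLP constant. Akt can't stand in for force, because a knockdown can block phosphorylation while tension still rises. I'll screen at the mildest dose that raises force, then measure each hit's force before and after the shock before shortlisting it.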